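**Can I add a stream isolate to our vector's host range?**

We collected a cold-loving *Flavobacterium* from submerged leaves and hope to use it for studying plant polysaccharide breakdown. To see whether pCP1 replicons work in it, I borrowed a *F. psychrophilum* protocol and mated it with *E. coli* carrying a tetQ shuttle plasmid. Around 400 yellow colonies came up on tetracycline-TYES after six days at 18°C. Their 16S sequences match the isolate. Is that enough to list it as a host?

People usually take growth on selective agar as proof of uptake, but that assumes untransformed cells cannot grow. In *F. psychrophilum*, tetracycline-TYES can give hundreds of recipient colonies by days 6–7 with no plasmid in the donor. Such colonies would pass your 16S check too.

Whether your isolate behaves this way is unknown, and tetracycline does work in some flavobacteria. To find out, repeat the mating alongside one using the same donor without plasmid. Keep cell numbers, plates and timing equal, and look daily. Restreak candidates beside the original isolate and recover the plasmid by extraction, since PCR off the mating plate may amplify donor DNA.

An empty control plus recovered plasmid supports your claim. If both matings give similar growth, host range remains unanswered. In that case, swap the tetQ coding region for aac(6′)-aph(2″), preserving its expression signals. In *F. psychrophilum*, expect 10 µg/mL gentamicin to give genuine colonies in 3–4 days and a blank control. Check that this dose suppresses your isolate before relying on it.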